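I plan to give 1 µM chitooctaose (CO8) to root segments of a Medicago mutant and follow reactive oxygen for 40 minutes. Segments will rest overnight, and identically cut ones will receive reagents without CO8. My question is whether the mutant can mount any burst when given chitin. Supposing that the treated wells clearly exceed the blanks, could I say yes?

Most people would worry about wounding, but your rested, identically cut blanks account for that.

The subtler issue is that your stimulus stays in contact with tissue that can consume it. Wherever that happens, the original dwindles and its products build up. Medicago chitinases can cut about half the CO8 into weaker pieces within 10 minutes, making cells seem less sensitive. Anyone measuring sensitivity should therefore pretreat for 30 minutes with 1 mM acetazolamide and keep it in with the CO8.

For that loss to mislead you, your conclusion would have to depend on the dose remaining, or on an absent response. It depends on neither. Digestion may well shrink your burst, but whether intact CO8 or its fragments set it off, the mutant has responded to chitin. Use the ordinary assay without inhibitor, and if the signal clearly exceeds the blanks, say yes.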